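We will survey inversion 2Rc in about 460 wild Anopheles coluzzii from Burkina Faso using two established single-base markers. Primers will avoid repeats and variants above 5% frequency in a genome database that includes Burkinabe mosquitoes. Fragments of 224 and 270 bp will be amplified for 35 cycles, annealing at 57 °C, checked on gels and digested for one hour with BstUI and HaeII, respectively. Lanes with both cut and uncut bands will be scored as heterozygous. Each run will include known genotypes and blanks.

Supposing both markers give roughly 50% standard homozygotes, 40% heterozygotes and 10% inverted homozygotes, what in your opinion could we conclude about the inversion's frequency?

Each inverted homozygote contributes two inverted chromosomes and each heterozygote one, so the estimated frequency is 0.10 + 0.40/2 = 0.30. With about 920 chromosomes sampled, the 95% sampling interval is roughly three percentage points either way.

The scoring rule does raise the question of incomplete digestion, which would make a cutting homozygote look heterozygous. To move the estimate much, however, it would have to be common, escape the known genotypes in each run and affect two different enzymes similarly. It would also tend to produce excess heterozygotes, whereas the observed 50:40:10 is very close to the Hardy-Weinberg expectation of 49:42:9. The primer design makes substantial allele dropout unlikely as well. Although the markers are proxies for the inversion, both are established and they give the same answer, so occasional mismatches with the karyotype should matter little.

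You could reasonably conclude that 2Rc is a common polymorphism in the sampled population, with a frequency of about 30%, or roughly 27 to 33%.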